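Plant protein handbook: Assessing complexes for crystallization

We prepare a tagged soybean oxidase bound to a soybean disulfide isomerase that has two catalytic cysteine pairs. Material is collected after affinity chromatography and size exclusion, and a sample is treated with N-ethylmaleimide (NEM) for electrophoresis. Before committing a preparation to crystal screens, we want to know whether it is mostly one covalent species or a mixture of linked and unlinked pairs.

Do not reject a preparation because its nonreducing lane is mostly monomer. The assay itself can destroy the majority of the links. An active site's second, resolving cysteine can remain unblocked, apparently through burial, and displace the oxidase once unfolding begins. Evidence is limited to closely related complexes, so check the soybean pair as follows.

1. Establish how much isomerase accompanies each oxidase, using mass-corrected bands on a reducing gel. Bond breakage in the sample tube cannot alter this benchmark.
2. Measure surviving linkage. Use 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer at 95°C for 5 minutes. For equal loads, the fraction is 1 − (nonreduced monomer band ÷ reduced monomer band). A large shortfall against step 1 suggests cleavage. Raising the dose or waiting longer cannot exclude it.
3. Prepare a resolving-cysteine-to-alanine complex and assay it in parallel. Give this step priority, because much higher linkage identifies that thiol as the likely culprit. If oxidase folding suffers, supply a second isomerase by co-expression, choosing one that stays out of the purified product.
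4. Make the substitution separately in both sites and compare adduct mobility with wild type. A differently migrating product may be non-native and would be the wrong thing to crystallize.
5. Replace the oxidase cysteine thought to form the bridge. Loss of co-purification from an otherwise stable protein indicates that the bridge probably holds the pair together.
6. Judge the preparation on stoichiometry, wild-type linkage and mutant linkage together. Mark wild type as a lower bound. The mutant can preserve a temporary bond, so it does not prove that wild-type material is uniform.

When only wild type exists, either acid-quench before alkylating in denaturant or heat immediately after adding SDS buffer with 50 mM NEM. These alternatives are unvalidated for quantitation, and a weak adduct band still does not demonstrate a mixture.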